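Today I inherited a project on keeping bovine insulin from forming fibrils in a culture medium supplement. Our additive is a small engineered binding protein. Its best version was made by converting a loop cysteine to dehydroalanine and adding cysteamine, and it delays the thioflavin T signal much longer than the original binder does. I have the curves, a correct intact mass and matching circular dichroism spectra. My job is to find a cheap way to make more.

My first thought is a lysine codon, since the charge and size would match. But what is actually in the tube? Dehydroalanine is flat at the alpha carbon, so the addition gives both D and L products. Cells will give me only L. The useful molecule could be the D form, or one whose loop shifted during the reactions, and neither my mass nor my spectra exclude those possibilities.

I should therefore assume that lysine loses the improvement, and it might even fall below the original. The precedent is thin, so I need my own comparison.

I will put four proteins in one dilution series: the original, the adduct, the lysine mutant and the lysine mutant exposed to both reactions. The fourth tells me whether processing alone helps. I will fit unseeded curves for the nucleation terms and use about 30% seeds to isolate elongation. Lysine takes over only if it slows the same steps at the same doses.

Meanwhile, my cost estimate will cover expressing the cysteine precursor, modifying it and assaying every batch, since mass cannot show a changed D/L ratio.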